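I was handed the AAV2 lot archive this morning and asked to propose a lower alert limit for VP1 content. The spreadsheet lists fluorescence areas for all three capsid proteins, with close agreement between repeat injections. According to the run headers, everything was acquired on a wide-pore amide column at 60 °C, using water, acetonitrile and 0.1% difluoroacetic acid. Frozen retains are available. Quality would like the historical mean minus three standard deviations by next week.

Before I calculate a limit, I need to know whether those areas really measure VP1. This is hot amide-HILIC, where weaker retention lets VP1 spill into the VP2 window. That can leave VP1:VP2 at around half its cool-column value and even swap which looks larger. Close repeats only tell me that the split is consistent. My limit could end up too low, and averaging more lots would not remove the bias.

So I need retains measured near 25 °C on a shallow gradient. I can't assume that temperature is best on our column, since it has not been widely verified. I'll first take one retain through 25, 45 and 60 °C, examining resolution, recovery and carryover. If VP1 and VP2 trade area while their sum stays put, I have the signature of overlap.

Then I'll remeasure the lots at the best setting, normalize area per tryptophan to 60 subunits, request an intact MS cross-check, and derive the limit from the new values. Meanwhile, I'll tell Quality that the archive supports trending only combined VP1 and VP2.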